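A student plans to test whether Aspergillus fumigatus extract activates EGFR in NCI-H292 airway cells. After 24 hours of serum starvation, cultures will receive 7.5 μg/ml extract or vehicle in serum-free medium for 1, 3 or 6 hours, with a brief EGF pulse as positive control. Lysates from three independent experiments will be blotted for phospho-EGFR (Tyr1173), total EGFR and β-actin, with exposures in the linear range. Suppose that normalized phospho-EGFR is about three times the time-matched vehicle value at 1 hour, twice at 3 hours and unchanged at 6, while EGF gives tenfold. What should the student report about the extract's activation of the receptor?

Let's walk through what touches these cells. Starvation lowers basal signalling, while changing the medium can briefly stimulate EGFR, but the time-matched vehicle shares both. The extract contains proteases, with no serum to restrain them. They may release EGFR ligands, which would be real activation, but could also clip the receptor and shrink our denominator. To manufacture a threefold rise, they would have to remove about two thirds of total EGFR while sparing the phosphorylated signal. That is unlikely at this dose, and total EGFR against actin would show it.

Then we have the antibody, which sees only one tyrosine. Could we miss activation elsewhere? That would matter most for a negative result. Tyr1173 is a major autophosphorylation site and we see it rise, so other sites cannot undo the finding. They only limit what we say about overall magnitude and the six-hour sample. The EGF response confirms that lysis and blotting preserve the signal.

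The student should report that the extract activates EGFR transiently, as measured by Tyr1173 phosphorylation: about threefold at 1 hour, twofold at 3 hours and back to vehicle levels by 6. The peak could precede the first sample, so the tenfold EGF response is a positive control and does not give us a scale of relative potency.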